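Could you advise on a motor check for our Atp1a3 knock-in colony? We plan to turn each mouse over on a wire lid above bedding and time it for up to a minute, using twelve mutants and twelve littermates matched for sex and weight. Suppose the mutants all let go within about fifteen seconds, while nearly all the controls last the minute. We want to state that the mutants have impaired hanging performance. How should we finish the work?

Use the lid times and, if they come out that way, report the impairment.

Lid testing can mislead when the genotypes have similar times and someone concludes that the mutants are fine. Atp1a3 +/D801Y mice on C57BL/6NCrl, for instance, don't differ significantly from wild types in time on a grid, although they fall far earlier from a thin rod. Similar times would therefore call for a look at how the mice hold on, followed by rod testing.

In your scenario, the mutants are off within a quarter of the time that the controls manage. The lid has already revealed the deficit, and any help they might get from their paws or tails hasn't concealed it. Your statement holds whether the underlying trouble is strength, endurance or coordination.

Keep the lid, height and rest intervals constant, and have the timer blind to genotype. Treat each mouse as one experimental unit, and use an analysis that allows for controls being stopped at the limit. Plot the individual times and write up the result as impaired hanging performance.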